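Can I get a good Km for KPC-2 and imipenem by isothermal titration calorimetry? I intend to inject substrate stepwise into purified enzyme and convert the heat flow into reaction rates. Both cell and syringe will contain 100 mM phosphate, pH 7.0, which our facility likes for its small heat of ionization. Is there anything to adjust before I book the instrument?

That 100 mM phosphate is far above its apparent Ki of about 7 mM as a competitive inhibitor of KPC-2. It will raise imipenem Km whichever instrument reads the rate. Put 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA, pH 7.0, in both cell and syringe, and measure the reaction enthalpy in that mixture. Avoid stronger HEPES, which can also raise Km. Check for a Km trend over 10 to 100 mM buffer, at equal pH and with ionic strength balanced by NaCl. Book the session with dilute HEPES.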